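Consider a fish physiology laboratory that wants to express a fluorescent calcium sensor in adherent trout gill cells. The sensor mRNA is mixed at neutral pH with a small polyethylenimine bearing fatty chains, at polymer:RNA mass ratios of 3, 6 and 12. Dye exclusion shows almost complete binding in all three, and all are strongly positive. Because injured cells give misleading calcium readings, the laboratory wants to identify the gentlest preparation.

The gentlest preparation cannot be identified until the particles have been sized. A lipid-modified polycation may need more polymer to stay dispersed than to bind RNA, so ratio 3 could contain micron-sized aggregates even above +40 mV. These probably sink onto the monolayer and increase its dose. The mixture with the least polymer can therefore be both the brightest and the most damaging.

Measure each diameter by dynamic light scattering after the usual complexation time, preferably also in culture medium. Then measure viability at a fixed RNA dose. If a ratio gives particles around a micron or larger, prepare it again at about pH 5.4, where more amines are protonated, keeping the composition identical. Include buffer-only and polymer-only wells. Smaller particles together with healthier cells implicate aggregation, since the polymer dose has not changed.

Select a dispersed, well-tolerated preparation that gives usable calcium recordings. Try a higher ratio before adopting acidic mixing, which can reduce delivery. The evidence for this behavior is narrow and comes from mammalian cells, so establish the thresholds in the gill cells themselves.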